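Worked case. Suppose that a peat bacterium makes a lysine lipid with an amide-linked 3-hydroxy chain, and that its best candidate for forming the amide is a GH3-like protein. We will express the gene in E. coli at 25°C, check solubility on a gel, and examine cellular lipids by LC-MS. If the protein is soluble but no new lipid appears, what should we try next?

Begin by asking which ingredients the experimenter actually controls. When a reaction is left to a host's metabolism, a blank may mean either that the catalyst cannot work or that it has nothing to work on.

Our candidate should need free fatty acid, and we have provided none. Moving to another gene could therefore mean abandoning the correct one. A GH3-like enzyme that acylates ornithine can be silent in living E. coli yet strongly active in supplemented lysate. Shortage of free acid is a plausible, unproven explanation, and a lysine enzyme may or may not behave alike. Feeding the culture is an unreliable test, since the cells convert incoming acids to acyl-CoA.

The next experiment, and the better first screen for further candidates, uses crude extract at about 1.5 mg/mL protein. Combine 100 µL with lysine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed fatty acid in 200 µL of 50 mM Tris, pH 8. Incubate for 30–60 minutes at 30°C, then extract the lipids. A real product should be missing from empty-vector reactions and fall sharply without ATP. Give palmitate its own tube beside the expected 3-hydroxy acid, which can yield a much fainter signal despite matching the finished lipid.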